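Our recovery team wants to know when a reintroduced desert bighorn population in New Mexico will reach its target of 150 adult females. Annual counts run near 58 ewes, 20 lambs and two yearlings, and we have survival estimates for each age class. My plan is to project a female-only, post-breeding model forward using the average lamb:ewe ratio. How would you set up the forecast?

Two yearlings is very few for that lamb crop. Such counts are common in desert bighorn, most likely because observers put yearlings of both sexes among the ewes, though they could also be scarce or overlooked. Applying a diluted ratio only to adults would drop lambs every year and push your recovery date too late.

1. Multiply half of each year's lambs by plausible survival, allow for coverage, and compare with the next year's yearlings of each sex. Continue below if the deficit is persistent. Otherwise, keep your ratio and apply it to breeders.

2. Calculate R = lambs / (ewes + male, female and unclassified yearlings). Yours is 20/60, or one third.

3. At each annual step, advance the survivors, then add female lambs equal to 0.5 × (R × adult females + 2R × yearling females). This is the change that matters most. The 2 makes each yearling female stand for a male classmate too, although she rarely has a lamb herself.

4. Verify the total before halving. If your 60 animals were 48 adults and six yearlings of each sex, adults alone would return 16 lambs, and the doubled yearling term would supply the other four. Exact agreement needs equal yearling sexes and the same yearling share in model and survey.

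5. Use photographs or marked sheep to see where young males are recorded. If many go down as rams, doubling will predict recovery too soon. Try one plus the yearling males per yearling female in the denominator, treating that substitute as unproven in practice.

6. Project until adult females reach 150, repeating across plausible survival and recruitment values.

The lamb match is automatic, and it remains to be seen whether this approach forecasts growth more accurately. Give the team a range of years from the pooled model, and test it against each new abundance estimate.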